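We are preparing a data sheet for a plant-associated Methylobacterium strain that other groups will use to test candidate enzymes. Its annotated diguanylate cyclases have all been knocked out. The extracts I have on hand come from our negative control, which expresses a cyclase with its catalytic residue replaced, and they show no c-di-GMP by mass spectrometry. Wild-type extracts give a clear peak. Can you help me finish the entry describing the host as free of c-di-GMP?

Hold that entry until you have measured the knockout with empty vector. An inactive cyclase can itself drive roughly wild-type levels below detection. Findings differ among laboratories, so check your host.

Extract empty-vector knockout, empty-vector wild type and both enzyme versions under matched induction, selection and growth phase. Put the empty-vector knockout value on the sheet. If it is undetectable, state the conditions and detection limit. If it is measurable, examine cyclase pseudogenes, since a catalytic domain surviving beyond a premature stop can still supply c-di-GMP.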